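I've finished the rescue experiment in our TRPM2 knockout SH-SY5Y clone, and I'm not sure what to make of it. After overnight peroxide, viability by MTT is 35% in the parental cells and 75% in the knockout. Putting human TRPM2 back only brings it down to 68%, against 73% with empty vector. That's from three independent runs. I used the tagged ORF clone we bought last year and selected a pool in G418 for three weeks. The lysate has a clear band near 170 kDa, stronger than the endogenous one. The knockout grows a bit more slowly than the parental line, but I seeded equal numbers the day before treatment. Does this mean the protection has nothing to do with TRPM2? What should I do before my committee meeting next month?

Not yet, because the band shows that TRPM2 protein is made, but not that it works. I would suspect the tag first. Commercial ORF clones often carry it at the C-terminus, where it could disturb the NUDT9-H domain that human TRPM2 needs for gating. A triple HA there can nearly abolish the peroxide response even though the channel reaches the surface. A single HA or FLAG seems largely tolerated, and other tags need testing. Check the map for tag position and copy number, sequence the insert and start making an untagged version now. For a C-terminal tag, just restore the stop codon. If yours is triple HA and you need the epitope, put a stop immediately after the first copy and compare with untagged, since recovery may be incomplete.

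This week, image calcium in parental, knockout and rescued cells with 0.5 to 1 mM peroxide, ideally at 37°C, and immunostain for the tag. Widespread staining without responses suggests an inactive or mislocalised channel, which you can confirm by patching with 100 to 500 µM ADP-ribose and about 1 µM free calcium in the pipette. A few bright, responsive cells would mean a patchy G418 pool, which can still give a strong band. Untagged TRPM2 with IRES-GFP, followed by sorting, addresses both.

If most cells have working channels yet remain protected, a clonal effect becomes likely, especially given the slower growth. Test independent knockout clones or siRNA in parental cells. Use a peroxide dose series, normalise to each line's untreated wells and confirm death with propidium iodide, since MTT also reflects growth and metabolism.

For the committee, present the rescue as inconclusive, with the calcium and staining results and the untagged rescue under way.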